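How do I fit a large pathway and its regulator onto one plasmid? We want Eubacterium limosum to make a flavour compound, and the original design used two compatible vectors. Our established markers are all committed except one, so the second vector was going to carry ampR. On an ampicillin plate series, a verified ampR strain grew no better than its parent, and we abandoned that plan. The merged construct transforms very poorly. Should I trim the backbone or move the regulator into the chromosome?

You may need neither, because your two-vector design hasn't been ruled out. Both rebuilds assume that ampR is unusable, whereas your plates show only that it fails with ampicillin on agar. In this organism it can support selection on carbenicillin plates and give some protection against ampicillin in liquid.

Take the ampR strain you already have and streak it opposite its parent on carbenicillin at 5, 10, 15, 20, 25 and 35 µg/ml. Look for doses that completely suppress the parent while the marked strain grows. The likely range is only about 15–25 µg/ml, so widely spaced doses can miss it, and the familiar 50–100 µg/ml would be expected to stop both. That guidance is largely qualitative and may not hold for your strain or medium.

Next, run separate broth titrations of carbenicillin and ampicillin, including 0.5, 1 and 5 µg/ml. Your production cultures may need a different drug or dose from your plates.

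Finally, introduce the second vector under both selections, beside a no-DNA control, and check that colonies carry both plasmids. Return to redesigning only if you cannot get dependable selection.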